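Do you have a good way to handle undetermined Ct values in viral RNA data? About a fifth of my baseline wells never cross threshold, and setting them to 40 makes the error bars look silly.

Treat them as censored observations, meaning below the detection limit, rather than as measurements of 40. Substituting 40 invents a value that distorts both the mean and the variance, while dropping the wells biases the baseline RNA level upward.

For the figure, plot individual biological replicates as log10 copies, draw a line at the limit of detection, and show nondetects as open symbols in a band beneath it, with the number detected stated for each group. Summarize with the median and interquartile range. With a fifth missing, the median is unaffected by whatever value you assign them, although any group with half or more undetected should simply be reported as below the limit.

For statistics, I'd use censored normal (Tobit) regression, available through survreg in R with a Gaussian distribution. Nondetects are right-censored on the Ct scale and left-censored on the log copy scale. A simpler option is a rank test with everything below the limit tied, but it has little power, and three against three can never reach a two-sided p below 0.05. Substituting half the detection limit in copies is acceptable for a quick look, provided you disclose it and your conclusion survives other choices.

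Set that limit from a dilution series in uninfected cell RNA, ideally with about 20 replicates at each low concentration, taking the lowest level detected 95% of the time. Also check the affected samples first. A normal reference gene Ct and sister wells at around 35 or later suggest ordinary sampling of very few copies. A late reference gene suggests poor extraction or inhibition, and a blank beside replicates at 28 is a failed well that you can exclude.

Finally, avoid using this baseline as the denominator for fold changes, since its noise will spread into every time point. Report copies per fixed amount of RNA, or normalize to a well-detected condition such as the untreated infected control.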